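A measurement overstates its target when other things end up in the same tally. I see this in my reading on plant-made sugar chains. A binding protein lets go once a chain is correctly modified, but it also ignores chains missing their terminal sugar, so lost binding exaggerates the yield.

It turns up again in rehydration research. Subtracting urine from intake leaves both absorbed water and water destined for the stool, so a rich, poorly absorbed milk drink gets undeserved credit. Both fields need to measure the parts separately. Now for my own job.

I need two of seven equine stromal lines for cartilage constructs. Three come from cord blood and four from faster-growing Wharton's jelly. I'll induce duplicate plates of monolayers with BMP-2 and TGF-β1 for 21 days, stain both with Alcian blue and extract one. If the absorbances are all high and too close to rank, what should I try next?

My extract is a shared tally too, so weak producers could be riding on something else. Matrix is my correct chain or absorbed water, and intracellular dye is the impostor. It can lift a line that makes little cartilage into a tie with the best. Dividing by cell count wouldn't remove it, and choosing by growth could favour the worse source.

I'll take the unextracted plate to the microscope and record location before strength. With wells coded and phase contrast showing cell borders, I'll count only blue between and beyond cells, leaving clumps unresolved unless matrix shows at their edges. My two lines must reproducibly exceed their uninduced controls in that extracellular stain.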